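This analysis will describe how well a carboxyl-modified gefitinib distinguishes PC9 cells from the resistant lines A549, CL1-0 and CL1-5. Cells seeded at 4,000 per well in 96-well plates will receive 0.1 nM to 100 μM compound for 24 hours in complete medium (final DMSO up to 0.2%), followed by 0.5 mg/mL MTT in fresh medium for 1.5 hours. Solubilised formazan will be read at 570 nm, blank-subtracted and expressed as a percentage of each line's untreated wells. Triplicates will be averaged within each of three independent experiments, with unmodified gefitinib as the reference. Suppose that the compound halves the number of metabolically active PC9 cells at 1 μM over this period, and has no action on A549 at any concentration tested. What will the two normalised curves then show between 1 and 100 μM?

Living cells reduce MTT to formazan, so blank-subtracted absorbance approximately tracks the number of metabolically active cells. Normalising each line to its own untreated wells removes baseline differences in growth and reducing activity. Because those wells lack DMSO, any solvent toxicity would be counted as a drug effect. However, 0.2% for 24 hours is well tolerated by lines like these, and appreciable losses generally need roughly 1% or more. A shift of a few percentage points could neither create nor conceal a halving.

PC9 will therefore read about 50% at 1 μM and should stay at or below that level up to 100 μM. Whether it levels off or falls further depends on the compound's maximal effect, which the value at 1 μM does not fix. A549 will remain near 100% throughout, within replicate scatter. We will read this clear separation as selectivity for PC9, reporting 50% inhibition at about 1 μM against an IC50 above 100 μM for A549, a difference of roughly a hundredfold or more.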